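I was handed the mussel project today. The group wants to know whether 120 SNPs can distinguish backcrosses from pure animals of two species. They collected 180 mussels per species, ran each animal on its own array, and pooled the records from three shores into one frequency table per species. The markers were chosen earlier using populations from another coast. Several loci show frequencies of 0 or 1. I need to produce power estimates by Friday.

Does this table exaggerate divergence? That would worry me if the frequencies came from array signals of mixed DNA, where measurement noise and missed rare alleles can inflate Fst. But each mussel has its own genotype, and only the records were combined. These are allele counts, so a zero means the allele was not called in any sampled animal. There is no pooling error to offset, and marker selection was independent. I will simulate parents, F1s and backcrosses from the table as usual, classify them and report accuracy with its sampling uncertainty.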